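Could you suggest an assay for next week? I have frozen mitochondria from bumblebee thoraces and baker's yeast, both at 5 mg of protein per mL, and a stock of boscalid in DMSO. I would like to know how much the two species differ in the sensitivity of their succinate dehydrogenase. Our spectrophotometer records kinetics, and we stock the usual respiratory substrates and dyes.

Measure succinate:cytochrome c reductase without adding quinone. The usual dye assay supplies decylubiquinone, which competes with boscalid and can understate its potency unequally across species.

Dilute both preparations to equal uninhibited succinate dehydrogenase activity, since matching protein does not guarantee this. Preincubate with 10 mM succinate and 0.5 mM cyanide, then with graded boscalid. Add 50 µM oxidized cytochrome c, read at 550 nm, and fit the IC50.

Next, substitute 20 mM glycerol-3-phosphate, which also uses endogenous quinone and complex III. A much higher IC50 points to succinate dehydrogenase, while a similar one means complex III may contribute.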